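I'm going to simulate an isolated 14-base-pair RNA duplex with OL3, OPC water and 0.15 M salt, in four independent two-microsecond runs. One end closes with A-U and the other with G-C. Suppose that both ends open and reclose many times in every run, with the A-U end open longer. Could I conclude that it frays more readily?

Poor sampling is the obvious objection, but repeated opening and closing across independent runs would answer it.

Lost contacts in a long simulation can also reflect a solvent model undermining delicate structure, so that damage passes for dynamics. OPC can do this over microseconds to intricate RNA folds and to a protein-RNA interface. That problem involves tertiary packing or a binding partner, however, and an isolated duplex has neither. Simple RNAs are little affected.

The ordinary reading therefore stands, and it agrees with the weaker pairing of A-U. Report the fraction of time that each end is open, with uncertainty across replicas, and conclude that the A-U end frays more readily in your simulations.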